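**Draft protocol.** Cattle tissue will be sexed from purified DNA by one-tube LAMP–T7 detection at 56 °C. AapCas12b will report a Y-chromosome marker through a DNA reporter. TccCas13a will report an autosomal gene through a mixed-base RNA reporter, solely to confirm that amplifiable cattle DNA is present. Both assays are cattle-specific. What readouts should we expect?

**Comments.** A male operator's DNA is no obstacle, since the assays are cattle-specific.

Two nucleases do share their reporters here, and either signal can mislead if the wrong enzyme produces it. Activated AapCas12b can cut mixed-base RNA. Labs see differing effects, so check the Cas12b target alone whenever that channel carries an independent target.

Here it only establishes validity. Stray cutting would require the bovine Y marker, which itself proves that amplifiable cattle DNA is present. In females, Cas12b stays inactive, so no call can change.

1. Run the assay as drafted.
2. Call any Y-positive sample male and valid.
3. Call a sample with only the control signal female.
4. Treat a tube with neither signal as invalid, and repeat it.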